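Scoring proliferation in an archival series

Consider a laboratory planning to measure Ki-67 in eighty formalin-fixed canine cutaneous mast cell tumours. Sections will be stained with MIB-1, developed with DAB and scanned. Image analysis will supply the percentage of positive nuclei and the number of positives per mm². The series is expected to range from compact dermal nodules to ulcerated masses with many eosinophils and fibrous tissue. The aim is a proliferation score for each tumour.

A brown nucleus in these sections need not belong to a mast cell. Some inflammatory and reactive stromal cells also stain, with granulocytes typically weak or unstained. Software that accepts every brown nucleus can therefore overstate proliferation, and expressing the count per unit area retains the same false positives. Markedly inflamed tumours tend to score higher on both measures, although some of that may reflect faster growth.

Begin by outlining the tumour, excluding ulceration, adnexa, larger vessels and lymphoid follicles. Record inflammatory cells relative to tumour cells as under 1%, 1–10% or over 10% (marked).

Grade each nucleus by the mean DAB value at its centre, where 0 is darkest and 255 is lightest. Suitable starting limits, to be adjusted for the software, are below 70 for strong, 70–120 for moderate, 120–170 for weak and above 170 for negative.

The essential step is to establish which cells are counted. Before scoring the series, take a few inflamed slides, identify about 100 software-positive nuclei by morphology, and note each one's class. When nearly all are tumour cells, count all positives and expect unstained leukocytes to lower the percentage. When non-tumour cells form a sizeable share of positives but few of the strong nuclei, first try reporting strong nuclei per mm² with the usual measures. This tracks manual hotspot scores better than percent positive, but it omits paler proliferating tumour cells and has not been shown to remove granulocyte bias. When non-tumour cells are common among strong nuclei, or identification fails because histiocytes and stromal cells resemble tumour, try double labelling for KIT and Ki-67.

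Run every analysis with and without the marked class and retain both, because exclusion may discard truly proliferative tumours. Unless counting was restricted to mast cells, label the score of each markedly inflamed tumour, and each with abundant reactive stroma, as unreliable.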